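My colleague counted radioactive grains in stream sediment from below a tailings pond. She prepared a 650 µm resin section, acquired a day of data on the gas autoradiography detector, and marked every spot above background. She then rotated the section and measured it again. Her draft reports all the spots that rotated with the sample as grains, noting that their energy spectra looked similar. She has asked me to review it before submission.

Keeping whatever moves with the sample is a common check, but it only excludes faults fixed to the detector. Air pockets in the section's surface rotate just as grains do, and at 650 µm they could account for some of the weak spots. Similar spectra offer little reassurance, since artifacts and grains can overlap in energy. Her total may therefore be too high.

She can test it with the timestamps she already has. For every spot, however bright, she should sort the first run's events into about 25 equal time windows and plot their proportions, retaining the start of the run. Grains should give horizontal traces, allowing for noise. Traces that ascend for hours and then flatten suggest pockets, and those that subside suggest dust or electronics.

An ascending trace over a pit in an electron micrograph is strong evidence of an artifact. If doubts persist, she can polish below 100 µm and remeasure, although this also removes real grains. The revision should distinguish steady sources, likely artifacts, and spots too sparse to classify.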